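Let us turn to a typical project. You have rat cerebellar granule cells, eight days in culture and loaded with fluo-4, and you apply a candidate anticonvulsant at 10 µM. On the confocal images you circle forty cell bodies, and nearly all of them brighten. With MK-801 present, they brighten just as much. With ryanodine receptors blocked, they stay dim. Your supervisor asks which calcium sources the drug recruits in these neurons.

It is tempting to answer "stores alone," but look at where you drew your circles. Cell bodies are rich in ryanodine-sensitive stores, while NMDA receptors gather on dendrites. Substantial influx could be happening outside the circles, and both inhibitor tests would miss it together.

So refocus to include the processes. On baseline images, outline somata, neurites and the entire cellular area separately, and check that each responds to NMDA. Run vehicle and several drug concentrations with no blocker, MK-801, store blockade and both, because somata may reveal MK-801 sensitivity only at higher doses. Read background-subtracted (F − F₀)/F₀, where F₀ is baseline, at about one and five minutes.

Now, the dendritic explanation is an inference from limited evidence, so you also need to measure entry directly. Give ⁴⁵Ca with the drug for ten minutes, wash in ice-cold calcium-free buffer with 2 mM EGTA, lyse and count. Subtract the matching drug-free control from each condition. If MK-801 removes the extra uptake, NMDA receptors are involved, perhaps indirectly. Today, you can tell your supervisor only that the somatic rise needs stores.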